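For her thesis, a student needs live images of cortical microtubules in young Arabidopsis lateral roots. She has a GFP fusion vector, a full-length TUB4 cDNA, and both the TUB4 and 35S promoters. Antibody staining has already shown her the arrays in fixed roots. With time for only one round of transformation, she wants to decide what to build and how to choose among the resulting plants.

A fluorescent tubulin reveals microtubules only if it is incorporated into them, and wild-type GFP-TUB4 incorporates well in shoots but poorly in roots.

**Question 1. What should she build?**

She should make TUB4 T166A, in which alanine replaces the threonine at tubulin's own position 166. This strongly favours incorporation in roots. GFP goes on the N-terminus, and about 1.5 kb of TUB4 promoter drives the fusion.

**Question 2. Would stronger expression or another phosphosite change work instead?**

Neither is a good substitute. The 35S-driven fusion reduces growth and survival. T166D resembles wild type, while S314D and T366D shift the protein into the cytoplasm.

**Question 3. How should she choose a line?**

She should inspect lateral roots in about ten lines, calculate filament crossings per micrometre across each cell, and check the overlap with her antibody stain. Since normal growth rests on qualitative observation, she should test elongation, skewing and twisting against untransformed seedlings. Conclusions about dynamics, NEK6 or tubulin phosphorylation would require another marker too.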